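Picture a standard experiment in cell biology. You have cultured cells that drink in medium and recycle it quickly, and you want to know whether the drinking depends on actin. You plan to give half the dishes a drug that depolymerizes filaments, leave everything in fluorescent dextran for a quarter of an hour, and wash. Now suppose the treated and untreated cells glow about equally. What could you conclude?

You could conclude that they hold similar amounts of dextran. Think of a sink with the tap running and the drain open. Turn down the tap, partly block the drain, and the water level may hardly change.

That happens in fly S2R+ cells given Latrunculin A. Entry can fall by more than half, but exit is inhibited too, and retained dextran offsets the loss. Slowed exit may not be the whole story, since with a fixed total drug exposure, longer pulses also begin after less pretreatment. For other cells or drugs, treat masking as a possibility to test.

The test is to look before much tracer has had time to leave. Pretreat drug and vehicle dishes identically, then give a pH-insensitive dextran for about 1 minute in one set and your usual time in another. Subtract the signal from dishes kept on ice, and divide treated by control at each time.

If the ratios agree, carry on with your usual pulse. If an early deficit fades, take entry from the short pulse, and measure exit separately by chasing preloaded cells in dextran-free medium.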